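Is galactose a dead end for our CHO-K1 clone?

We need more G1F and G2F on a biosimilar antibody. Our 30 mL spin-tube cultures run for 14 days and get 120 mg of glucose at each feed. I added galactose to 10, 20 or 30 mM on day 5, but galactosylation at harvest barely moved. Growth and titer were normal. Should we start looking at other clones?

Best answer: First swap a large part of your glucose for galactose at every feed. A single spike is modest beside all the glucose you supply over two weeks, and it can make a useful sugar look ineffective.

Hold total sugar at 120 mg and, starting on day 4 or 7, make galactose 10, 21, 42 or 83% of that mass. At 42%, you need 50.4 mg galactose and 69.6 mg glucose, which is 504 and 696 µL of separate 100 mg/mL stocks. Keep some tubes on glucose only.

Measure viability, osmolality and remaining glucose as you go. Should glucose hit zero, step down the galactose share, as topping up would blur the comparison. Take the lowest share that meets your glycan and titer goals into a pH-controlled reactor, where the response may be stronger.

Not every lab sees a benefit, and it may come from the larger, repeated dose rather than the ratio. Find out for your clone by including tubes with the same galactose schedule plus all 120 mg of glucose.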